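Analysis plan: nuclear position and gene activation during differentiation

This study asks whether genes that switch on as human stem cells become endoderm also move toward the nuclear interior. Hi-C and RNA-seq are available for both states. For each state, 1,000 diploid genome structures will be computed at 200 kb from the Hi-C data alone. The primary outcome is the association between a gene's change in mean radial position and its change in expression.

Both populations will include interchromosomal contacts down to a probability of about 0.002, specified separately from the intrachromosomal limit. Contacts expected in only two to seven structures will therefore be retained. Collectively, these sparse contacts are needed to locate chromosomes, and a limit of 0.008 would exclude them. The resulting radial errors need not cancel between states and could be mistaken for gene movement.

Restraints will enter in order of decreasing probability, with assignment and optimization iterated to convergence at every level. Low violation counts will not trigger early termination.

Before expression is examined, radial profiles and A/B segregation will be compared across the final levels and across independent builds. Positions that vary more by level than by build will be flagged as cutoff-dependent. Interchromosomal yield will also be inspected in each library, because poor capture in one state could mimic repositioning.

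Since the chosen limit has support only from idealized simulation, selected moving and stationary genes will be measured by FISH before any association with expression is interpreted.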